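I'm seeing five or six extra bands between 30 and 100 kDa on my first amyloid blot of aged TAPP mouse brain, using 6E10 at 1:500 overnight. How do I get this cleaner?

Start by diluting the 6E10 to about 1:2,000 (0.5 µg/ml from a 1 mg/ml stock), overnight at 4°C, and running a secondary-only strip alongside. Your 1:500 is on the strong side, but some of those bands probably belong there. 6E10 recognizes human APP and sAPPα around 100 kDa, plus smaller fragments containing its epitope.

Load transgenic and age-matched non-transgenic samples side by side. Bands that appear without primary, typically near 50 and 25 kDa, are mouse IgG. Remove them by preclearing with protein G, or use HRP-conjugated 6E10, and perfuse future animals with PBS. Bands in both genotypes that need the primary are nonspecific and should fade with dilution. Transgenic-only bands are usually APP products or possibly Aβ aggregates, so don't call them oligomers on size alone. TAPP mice also express human tau, which 6E10 may cross-react with near 55 kDa, so if a band persists there, run the tau-only parent line, JNPL3, where it can't be human Aβ.

For general cleanup, load 20 to 30 µg of protein prepared cold with protease inhibitors, block for an hour in 5% milk in TBST, use the secondary at about 1:10,000, and wash four times for ten minutes.

If you're after Aβ monomer at 4 kDa, use a 10 to 20% Tris-Tricine gel and 0.2 µm nitrocellulose, and boil the membrane in PBS for five minutes before blocking, which greatly improves detection. Include synthetic Aβ as a positive control. Should the middle of the blot still interfere, image the low region separately or switch to an Aβ end-specific antibody.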